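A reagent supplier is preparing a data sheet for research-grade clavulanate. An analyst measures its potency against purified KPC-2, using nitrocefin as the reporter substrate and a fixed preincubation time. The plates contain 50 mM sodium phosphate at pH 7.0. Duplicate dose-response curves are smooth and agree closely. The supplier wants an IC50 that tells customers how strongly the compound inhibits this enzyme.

Question 1. Why will these curves understate potency?

Phosphate itself competes for the KPC-2 active site, with a Ki around 7 mM. At 50 mM, expect IC50 and Km to be severalfold higher, however smooth the curves look.

Question 2. What should the analyst use instead?

The analyst should use 10 mM HEPES with 150 mM NaCl, pH 7.0, and state those conditions.

Question 3. How can interference be checked?

Measure substrate saturation across 10 to 100 mM buffer, holding pH fixed and balancing ionic strength with NaCl. An increasing Km with unchanged kcat reveals competition.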